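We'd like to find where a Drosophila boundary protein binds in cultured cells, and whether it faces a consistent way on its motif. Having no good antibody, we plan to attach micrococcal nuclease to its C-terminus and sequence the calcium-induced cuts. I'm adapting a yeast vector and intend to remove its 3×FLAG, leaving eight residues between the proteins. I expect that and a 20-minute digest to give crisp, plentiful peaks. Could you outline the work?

Start with the full 33-residue linker, FLAG included. For budding yeast general regulatory factors, reducing it to eight neither sharpens cuts nor makes them one-sided. The pattern stays essentially the same or, in bench experience, cleavage sometimes disappears. Those factors also map well at about 30 seconds. Both points need checking for a fly protein.

1. Make the long fusion and a free nuclear MNase control. Add the short fusion only if you have another need for it, and test it alongside them.

2. Blot for MNase, which requires no antibody against your protein. Rebuild anything absent or degraded.

3. Run a time course in permeabilized cells, starting from the yeast conditions of 2 mM calcium and 30°C. Include an untreated sample, 30 seconds and several later times, and inspect the DNA on agarose. Abandon a short fusion that is intact but fails to cut.

4. Sequence a pilot, and choose the earliest time giving reproducible peaks with strong motifs.

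5. Scale per-base fragment ends by genome size divided by mapped fragments, and subtract the control after the same scaling. Align strong motif matches (p < 0.001) by strand and average over 100 bp.

6. Look for cutting concentrated on one flank, which reveals orientation. A symmetric profile is still compatible with oriented binding. In that case try the N-terminus, especially if it lies nearer DNA, although it may give the same answer.

7. Validate late, poor-motif peaks independently, for example by anti-FLAG chromatin immunoprecipitation. In yeast, expect about half of these within 250 bp of a strong site. They could be brief binding events or incidental cuts in neighboring open chromatin, which the free enzyme control cannot exclude.

Clone the long fusion first, and let the pilot set the digestion time for the full experiment.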